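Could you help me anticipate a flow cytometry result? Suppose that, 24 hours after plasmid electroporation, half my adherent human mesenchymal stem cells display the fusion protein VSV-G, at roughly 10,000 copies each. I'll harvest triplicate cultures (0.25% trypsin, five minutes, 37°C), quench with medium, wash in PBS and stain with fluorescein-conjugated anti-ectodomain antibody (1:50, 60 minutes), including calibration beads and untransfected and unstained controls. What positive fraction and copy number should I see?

The antibody can only count ectodomains that survive harvesting, and VSV-G is susceptible to trypsin. Five minutes in 0.25% trypsin at 37°C is a substantial digestion, likely to remove much of the exposed protein. Quenching stops further cleavage, but replenishing the surface takes hours in warm culture, so little will return during staining.

Your starting signal also leaves little margin. About 10,000 copies labelled with fluorescein is modest against the autofluorescence of mesenchymal stem cells, so losing most of them would push many expressing cells into the negative gate. Neither the beads nor the negative controls would reveal this, and the triplicates could agree closely while suggesting poor transfection.

Detach with EDTA or try brief Accutase treatment, and compare with a well stained while still attached. With trypsin as planned, the exact loss depends on the epitope, but expect well under 50% positive, possibly only a few percent, and substantially fewer than 10,000 copies per expressing cell.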